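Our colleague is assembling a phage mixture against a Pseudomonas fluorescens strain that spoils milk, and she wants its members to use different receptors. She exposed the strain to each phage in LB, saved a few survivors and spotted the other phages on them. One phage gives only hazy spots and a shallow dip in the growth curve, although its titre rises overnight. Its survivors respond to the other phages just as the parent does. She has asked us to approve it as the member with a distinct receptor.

Grouping phages by cross-resistance among LB survivors is usual, but it assumes that the survivors are mutants. With killing this weak, they may be sensitive cells that displayed little receptor, and those would naturally behave like the parent. The grouping cannot be approved yet.

She should first find a medium in which this phage clears the parent. She can grow 10⁵ CFU/mL for 24 hours, with and without one phage per cell, in LB and in MOPS acetate medium containing calcium and iron. She needs visible clearing and a low ratio of infected to uninfected curve area. That medium must then serve for precultures, selection, three rounds of streaking and the cross-resistance tests. Adsorption assays, sequencing and complementation should precede any receptor assignment.

LUZ24-like phages illustrate the problem. They select receptor mutants of Pseudomonas aeruginosa PAO1 in acetate medium but fail in LB, where growing cells expose roughly a tenth as much of the receptor, Psl. Results elsewhere are mixed, so her own curves must decide. Phages that already clear LB cultures can stay in LB.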